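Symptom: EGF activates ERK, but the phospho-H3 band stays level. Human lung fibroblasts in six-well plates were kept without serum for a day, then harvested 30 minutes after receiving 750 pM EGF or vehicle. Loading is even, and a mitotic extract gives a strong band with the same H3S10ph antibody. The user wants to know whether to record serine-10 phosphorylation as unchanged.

Probe for H3K9me2S10ph before deciding. In starved fibroblasts, the detectable increase occurs on tails dimethylated at lysine 9, and that modification blocks many S10ph antibodies. A bright positive control does not exclude this problem.

Spot 0.5 and 1 µg of unmodified, K9me2, S10ph and K9me2S10ph peptides on nitrocellulose, and require the new antibody to bind only the last. Run it beside conventional S10ph, normalize each to its loading control, and report separate fold changes over vehicle. Findings vary between laboratories, so let the paired blots show whether this explains your result.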